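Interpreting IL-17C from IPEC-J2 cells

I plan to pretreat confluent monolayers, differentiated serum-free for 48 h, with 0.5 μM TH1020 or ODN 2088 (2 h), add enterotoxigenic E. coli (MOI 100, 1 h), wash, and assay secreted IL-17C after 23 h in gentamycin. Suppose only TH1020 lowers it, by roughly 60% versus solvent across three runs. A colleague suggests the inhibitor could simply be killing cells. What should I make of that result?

For cell loss alone to explain this result, TH1020 would have to remove or disable roughly 60% of the secreting cells. Death on that scale would usually leave a visibly damaged monolayer. Exposure is also submicromolar and lasts only about three hours before washing. Serum-free medium may increase the free drug concentration, and some compound may persist in cells or on plastic, but extensive killing remains unlikely. ODN 2088 is chemically unrelated, so its lack of effect says nothing about TH1020 toxicity.

The other treatments could matter if they sensitised cells to the inhibitor. Serum withdrawal and infection impose stress, and washing removes loosened cells, but the solvent controls undergo all three. Gentamycin enters cells poorly and is likewise shared, while the solvent itself is matched. A large interaction specific to TH1020 would be needed, and nothing described suggests one. Washing also leaves little compound to interfere with the assay.

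The likeliest reading is that TLR5 signalling contributes substantially to IL-17C induction. The remaining 40% may simply reflect incomplete blockade at this dose. Inspecting the infected monolayers and staining for viability at harvest would answer the colleague directly, and will probably show similar survival with TH1020 and solvent.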